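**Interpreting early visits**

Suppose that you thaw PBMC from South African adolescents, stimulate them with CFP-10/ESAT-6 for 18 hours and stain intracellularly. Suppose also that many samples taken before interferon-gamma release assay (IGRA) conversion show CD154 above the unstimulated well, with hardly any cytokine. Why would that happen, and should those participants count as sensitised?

Expect this pattern in these samples. Net CD154 is measurable in a majority before conversion and does not increase significantly with it, whereas IFN-γ, TNF and IL-2 all go up from little or nothing.

The explanation remains open. Non-specific background could produce it, and so could antigen-specific cells that make little of those cytokines. The stain therefore justifies neither "false positive" nor "early sensitisation".

To score the samples, combine CD4 cells expressing any of the three cytokines into one gate. Compare stimulated with unstimulated counts using the MIMOSA mixture model, and accept a response only at a false discovery rate of 0.01 or below and a stimulated-to-background ratio of at least three. Around a third of recent converters will fall short.

Not every lab gets the same CD154 result. Before relying on yours, see whether it separates your IGRA-negative and IGRA-positive donors, by subtraction or by those two thresholds. For now, tabulate CD154-only samples as having unconfirmed specificity and leave them out of the sensitised total.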